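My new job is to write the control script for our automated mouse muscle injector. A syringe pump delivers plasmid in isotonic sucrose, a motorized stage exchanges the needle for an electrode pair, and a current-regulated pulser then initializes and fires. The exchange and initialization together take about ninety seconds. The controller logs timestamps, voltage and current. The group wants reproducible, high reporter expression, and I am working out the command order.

I must make the end of the pump stroke trigger the pulse directly. That means initializing first and having the electrodes already at the injection site, preferably on the needle.

A perfectly repeatable ninety seconds would still waste much of what the sucrose provides. The pulser holds current steady, so its field is elevated only while the tissue conducts poorly. Living mouse muscle regains around 40% of the lost conductance in sixty seconds, enough to cut expression roughly in half. Within five minutes it regains everything, and perhaps more. I cannot count on a big volume to buy time.

My script will therefore read baseline I/V with the final electrodes and settings, allow twice the baseline voltage, arm, inject and fire. It will save the actual lag and G_baseline/G_pulse as an approximate field multiplier. Any value at or below one will prompt the operator to inspect timing, centering and leaks.

Little is established about recovery with other electrode geometries, so I will include a commissioning mode with lags of 0, 60 and 300 seconds for comparing conductance and expression in separate muscles.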